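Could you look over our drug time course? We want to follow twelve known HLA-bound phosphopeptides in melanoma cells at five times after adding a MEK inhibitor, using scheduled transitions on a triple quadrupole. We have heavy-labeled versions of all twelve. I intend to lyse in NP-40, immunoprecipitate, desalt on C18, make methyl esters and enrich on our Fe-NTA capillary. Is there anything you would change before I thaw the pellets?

Replace C18 with hydrophilic interaction cleanup. C18 can shed your polar targets and concentrate NP-40, which suppresses electrospray on any analyzer. Heavy standards correct ratios but cannot rescue vanished peaks.

Supplement EDTA-free lysis buffer with 2 mM MgCl₂ and 100 U/mL Benzonase to prevent DNA clogs. Add your standards to the immunoprecipitated peptides and dry them.

Equilibrate 10 µL polyhydroxyethyl aspartamide tips in 90% acetonitrile/20 mM ammonium formate, pH 3. Reconstitute each sample with 10 µL of 200 mM ammonium formate followed by 90 µL acetonitrile. Bind, rinse with 100 µL equilibration solvent, and recover with 2 × 100 µL of 50% acetonitrile/0.2% acetic acid.

Dry down, including twice from methanol. Working in your hood, react with 80 µL anhydrous 3 M methanolic HCl, evaporate, and repeat. Allow just 15 minutes per round, or side products will divert signal. Your transitions need 14.0157 Da per esterified carboxyl, divided by charge.

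The supporting evidence is slim, so try both cleanups on halves of a spare eluate first.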